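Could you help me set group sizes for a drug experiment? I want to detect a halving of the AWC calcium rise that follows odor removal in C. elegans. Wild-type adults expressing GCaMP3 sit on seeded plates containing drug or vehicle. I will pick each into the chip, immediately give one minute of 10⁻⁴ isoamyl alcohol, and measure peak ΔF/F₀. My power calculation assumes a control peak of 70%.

Expect those controls to average near zero, leaving nothing to halve. Recent feeding can effectively switch this response off, and extra worms will not restore it. Results differ among labs, so check yours before calculating power.

Image separate groups of at least ten after 0, 15, 30, 60 and 120 minutes on food-free plates, including buffer-only switches. Choose the shortest interval that gives reliable responses, and use its mean and variance to set your group sizes. Then give drug and vehicle groups the same total time off food, counting time in the chip.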